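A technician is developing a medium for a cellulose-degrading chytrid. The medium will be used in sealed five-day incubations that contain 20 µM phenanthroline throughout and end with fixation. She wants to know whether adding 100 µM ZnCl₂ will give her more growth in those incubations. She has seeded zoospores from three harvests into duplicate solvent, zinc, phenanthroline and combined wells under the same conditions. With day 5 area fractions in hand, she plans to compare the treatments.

**1. Can the day 5 images answer her question?**

Yes. Images taken during exposure can mislead when the question is whether a metal keeps spores alive, because arrested and dead spores both cover little area. That question requires a change to plain medium and another measurement about four days later. Her cultures, however, stay in phenanthroline until they are fixed. A spore that could grow only after removal of the chelator contributes nothing to her yield. She has measured the outcome she needs and can proceed as planned.

**2. How should she analyze the data?**

First, she confirms that the solvent wells grew normally and that imaging settings were the same across treatments. Second, she compares zinc alone with solvent, since poorer growth would be a reason to lower the zinc concentration. Third, she inspects the images to ensure that the measured objects are developing sporangia, because precipitate can inflate coverage.

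She then calculates the growth benefit as the area fraction with zinc and phenanthroline minus the area fraction with phenanthroline alone. To test that contrast, she fits a beta mixed model containing zinc, chelator and their interaction, with harvest as a random effect. There is one value per well and one date, so no time term is needed. If she tests several contrasts, she corrects for multiple comparisons.

**3. What should she decide from the result?**

A clear positive difference supports adding zinc, and comparison with the solvent wells shows how much of normal growth it restores. A difference close to zero, with a narrow confidence interval, means this supplement does not help her incubations. A wide interval calls for more harvests. She should describe the outcome as growth during five days of exposure. It does not establish whether ungrown spores were dead, or whether the chelator acts on a zinc-dependent enzyme.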